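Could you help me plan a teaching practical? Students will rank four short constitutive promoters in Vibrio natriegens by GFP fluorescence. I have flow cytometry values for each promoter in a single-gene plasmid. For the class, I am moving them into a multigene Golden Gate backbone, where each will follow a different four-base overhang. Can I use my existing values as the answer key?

A key copied from those values could rank the promoters wrongly. Polymerase touches the upstream scar, and changing it can shift expression over tenfold in E. coli, by different amounts for different promoters. Your host is unvalidated, so measure each new construct.

Preferably, retain the original junction throughout. Failing that, place 36 random bases between scar and promoter in each affected promoter's worst context. Screen about 190 clones for a match to its original fluorescence, then retest, sequence and verify the final plasmid. Spacers merely designed to be inert are unreliable.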